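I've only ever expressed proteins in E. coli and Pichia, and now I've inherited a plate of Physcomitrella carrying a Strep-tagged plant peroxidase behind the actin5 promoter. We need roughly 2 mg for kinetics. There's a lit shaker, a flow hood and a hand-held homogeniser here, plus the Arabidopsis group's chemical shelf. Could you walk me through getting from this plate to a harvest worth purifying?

Bulk it up as blended liquid protonema, allowing about two months. Until you've measured yield, assume 20 µg per gram fresh weight and 50% recovery, so 200 g from roughly 20 to 30 L.

Make BCDAT: 10 mM KNO3, 5 mM ammonium tartrate, 1.84 mM KH2PO4 (pH 6.5), 1 mM MgSO4, 45 µM FeSO4 and trace elements (Hoagland's will do), adding 1 mM CaCl2 after autoclaving. Don't add glucose or sucrose: lit moss feeds itself, and 1% sugar can sharply cut product in an actin5 line. Save backup plates, then blend the remaining tissue briefly with a sterilised probe into 50 mL. Shake at 120 rpm and 24 °C under 16 hour days, around 60 µmol/m²/s. Reblend and split about threefold weekly, spotting onto LB to catch contamination. Move to aerated bottles when the shaker fills.

Before scaling up, check tissue and concentrated medium by Strep blot, since native peroxidases confound activity assays. Include a flask given 10 µM of the auxin NAA for a week, which can boost actin5 expression, and treat your harvest cultures if total yield rises. If your enzyme is secreted, concentrate the medium and exchange into pH 8 buffer. If it's wall-bound, extract with 1 M NaCl.

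Otherwise, filter tissue a week after blending and bank it at −80 °C. Grind frozen, then extract in 100 mM Tris pH 8, 150 mM NaCl, 2% PVPP and protease inhibitors. Clarify, add avidin to mask biotinylated proteins, and load onto Strep-Tactin. Avoid azide, which inhibits peroxidases. Pilot with 5 g, and try haemin reconstitution if the Soret peak is weak.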